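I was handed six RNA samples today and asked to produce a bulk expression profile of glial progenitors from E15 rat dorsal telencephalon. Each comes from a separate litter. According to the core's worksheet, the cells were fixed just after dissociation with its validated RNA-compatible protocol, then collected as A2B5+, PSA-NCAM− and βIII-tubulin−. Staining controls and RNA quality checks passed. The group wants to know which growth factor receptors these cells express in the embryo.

My first concern is whose RNA is in these tubes. When this tissue is sorted on A2B5 and PSA-NCAM alone, most of the collected cells are postmitotic neurons, since they share that surface profile. For such a preparation, I would ask for live cells and give them about seven days with bFGF in defined medium on fibronectin/laminin, passaging twice to shed the neurons.

However, the worksheet includes a βIII-tubulin-negative gate. The neurons in question are βIII-tubulin+, and the staining controls passed, so they were excluded before extraction. I have no reason to request new animals or a culture step. Growing cells in bFGF might also shift receptor expression away from the embryonic state that the group cares about.

I will go ahead with these six samples. I will make libraries in one batch using a kit suited to fixed-cell RNA, apply the normal read quality checks, and quantify transcripts with each litter as a replicate. My report will give receptor expression and its variation among litters, together with the fixation and gating details.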